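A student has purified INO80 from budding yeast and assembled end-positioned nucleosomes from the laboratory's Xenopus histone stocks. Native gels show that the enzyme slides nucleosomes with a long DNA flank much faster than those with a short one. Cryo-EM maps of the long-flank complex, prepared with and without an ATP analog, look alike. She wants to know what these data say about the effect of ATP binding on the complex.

**Question 1. Can she conclude that ATP binding leaves the conformation unchanged?**

She can report no visible change on Xenopus nucleosomes, but nothing more general. Yeast INO80 slides these tens of times more slowly than yeast nucleosomes, probably because mismatched histones favor a ground state. With yeast histones, the analog closes the ATPase lobes, unwraps more DNA and weakens Arp8 module density. Her flank control cannot reveal the problem, because short flanks slow sliding roughly a hundredfold with either histone source.

**Question 2. What should she do before making more grids?**

She should assemble nucleosomes with yeast H2A, H2B and H3. Xenopus H4 can replace the hard-to-produce yeast protein, since it alters INO80 rates by twofold at most.

She should then compare old and new substrates on identical DNA under saturating, single-turnover conditions, such as 40 nM enzyme and 10 nM nucleosomes. To catch the fast reaction, she should run both at 10°C or lower ATP from 1 mM to about 80 µM. Fitting the fraction remodeled to y = p + (y0 − p)exp(−kt), with starting fraction y0 and plateau p, gives the rate constant k.

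If the rates differ, she should swap H2A–H2B and H3 separately and check whether their fold effects multiply to the total. Each is worth roughly sevenfold, so replacing only one is insufficient.

**Question 3. How should she repeat and interpret the structures?**

She should image the matched substrate with and without ADP/BeFx, classify the pooled particles and trace each back to its condition. Good particles lacking module density must stay, since they may represent the activated state. She can then compare nucleotide occupancy, lobe closure, unwrapping and module density.

Weak density only suggests mobility, and its link to faster sliding is correlative. The evidence covers one remodeler on an artificial positioning sequence, so another enzyme would need its own rate comparison, with any substitution checked against a small, fully matched batch.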